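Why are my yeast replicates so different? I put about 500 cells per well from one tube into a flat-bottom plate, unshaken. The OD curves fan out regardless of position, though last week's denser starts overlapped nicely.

My best bet is that the sparse cells are settling and growing as separate microcolonies. The reader samples only a small part of each well, so the OD depends on how many patches happen to lie in the beam. Denser starts form an even lawn, which would explain last week's agreement.

Look at the well bottoms, then read the plate, resuspend thoroughly with a pipette and read again, ideally before saturation. If the spread collapses, it was mostly optical. For static runs, start near a cuvette OD600 of 0.01 in 200 µL, which is tens of thousands of cells per well. Smaller volumes tend to leave mounds. Don't count on shaking to fix it, since simple agitation can pile cells into clumps, and a brief shake before each read often fails to lift settled yeast.

If the spread survives mixing, suspect unequal inocula. Random sampling of 500 cells gives only about 4.5% variation in cell number, but clumping or settling in the tube can add much more. Parallel but shifted curves on a log plot would fit this. Vortex well, check for clumps under the microscope, and dispense at least 50 µL, remixing between columns. Use an exponential preculture too, since old cultures recover less evenly.

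The density you need may vary with strain and reader. On the next plate, run 500, 5,000 and 50,000 cells per well alongside last week's density, with six replicates each, and choose the lowest that gives both an even lawn and overlapping curves. If you need both 500 cells and static growth, set up separate wells for each time point and resuspend them just before reading.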